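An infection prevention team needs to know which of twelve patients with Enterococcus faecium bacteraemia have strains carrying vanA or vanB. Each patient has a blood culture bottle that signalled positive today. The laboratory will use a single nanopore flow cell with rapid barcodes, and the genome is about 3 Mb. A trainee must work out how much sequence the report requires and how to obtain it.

**1. How much sequence does each patient need?**

Gene detection calls for about 25× coverage, so 25 × 3 Mb gives 75 Mb of enterococcal sequence. With host fraction h, the total is 75/(1−h). Culture has already enriched the bacteria, so assuming h is 0.4 gives 125 Mb.

**2. Should the trainee remove human cells to get there sooner?**

No. Perfect removal would save only 50 Mb per patient, in line with the usual gain of roughly 1.6-fold. Depletion can also produce contaminated DNA that inactivates the shared pores, losing all twelve reports. How often this happens is uncertain, but there is little to gain by risking it.

**3. What should the trainee do instead?**

The trainee should extract 1–1.5 mL of unprocessed broth with an inhibitor-removal kit such as BiOstic Bacteremia. Extracts below 2.2 for A260/230 or 1.8 for A260/280 need 1.8× AMPure XP cleanup, and are excluded if they fail again. After sequencing 200 ng per barcode, the trainee should check h, discard human reads computationally and search for the genes. Phenotypic testing must still confirm susceptibility.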